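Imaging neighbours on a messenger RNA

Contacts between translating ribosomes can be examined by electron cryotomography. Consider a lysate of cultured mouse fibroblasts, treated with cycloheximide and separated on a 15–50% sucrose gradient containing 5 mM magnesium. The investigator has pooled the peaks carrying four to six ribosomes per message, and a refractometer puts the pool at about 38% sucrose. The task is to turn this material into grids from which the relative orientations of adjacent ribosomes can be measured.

Gradient fractions are conventionally freed of sucrose before vitrification, a practice that can harm separated ribosomal subunits. These may clump or lose order in their outer rRNA, which is why they are better concentrated in roughly 12% sucrose and frozen in roughly 1.2%. The peaks collected here are polysomes, made up of complete ribosomes. Such particles reportedly tolerate the loss of sucrose, and the conventional route is appropriate. It also gives the contrast that faint tilt images require.

Begin by equilibrating a desalting column in chilled, RNase-free gradient buffer made without sucrose. Retain the cycloheximide and the 5 mM magnesium so that the ribosomes stay assembled and stalled. Because a viscous load separates poorly, dilute the pool about threefold in the same buffer before applying it, and divide it among columns if it exceeds the recommended load.

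Collect the early material that absorbs at 260 nm. Compare its refractive index with that of the buffer, and repeat the exchange if appreciable sugar remains. If the eluate is too dilute, concentrate it with short, gentle spins in an ultrafiltration unit. Use wide-bore tips and avoid vortexing throughout, since the connecting mRNA must remain unbroken.

Add gold fiducials if the alignment procedure requires them. Apply a few microlitres to a glow-discharged grid, blot at high humidity and plunge into liquid ethane. Prepare several dilutions, aiming for chains that lie far enough apart to be traced individually.

Screening should reveal groups of about four to six complete ribosomes. Close neighbours are expected in this specimen because they share a message. If single ribosomes predominate, rerun an aliquot on a gradient to check for mRNA cleavage. Otherwise, record tilt series and obtain each ribosome's position and orientation by subtomogram averaging.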